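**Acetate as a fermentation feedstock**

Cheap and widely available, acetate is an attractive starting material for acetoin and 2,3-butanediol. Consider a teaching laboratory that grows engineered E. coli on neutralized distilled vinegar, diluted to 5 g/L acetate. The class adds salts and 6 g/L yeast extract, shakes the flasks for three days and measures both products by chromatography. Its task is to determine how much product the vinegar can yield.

Healthy growth is misleading here, because the extract can furnish nearly all the product. An acetate-free flask uncovers this, but achieving conversion requires reformulating the medium.

Replace the extract with vitamins and a single 0.9 g/L addition of aspartate in buffered mineral medium with trace metals. Prefer a strain lacking ldhA and adhE, even for aerated flasks. Sum both products, subtract the total in a matching acetate-free culture, and divide by acetate consumed. Expect around 0.05 g/g. Aspartate requirements vary between strains, so test several doses, including none.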